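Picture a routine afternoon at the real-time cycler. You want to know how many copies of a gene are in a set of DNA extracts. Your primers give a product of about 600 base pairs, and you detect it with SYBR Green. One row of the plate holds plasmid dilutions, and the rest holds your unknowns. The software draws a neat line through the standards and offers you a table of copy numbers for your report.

Put about 0.05 ng/µL of non-target DNA into your entire master mix, and compare efficiencies well by well. Why? Those plasmid wells hold hardly any DNA, and long products can amplify sluggishly under those conditions. Slow standards make DNA-rich unknowns look more abundant than they are, however neat the line.

So take each raw trace, estimate and remove its baseline, and plot log10 fluorescence over four to six exponential cycles. Percent efficiency equals 100 × (10^slope − 1). Standards and unknowns should match. The evidence is still slim, so try your own mix both ways.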